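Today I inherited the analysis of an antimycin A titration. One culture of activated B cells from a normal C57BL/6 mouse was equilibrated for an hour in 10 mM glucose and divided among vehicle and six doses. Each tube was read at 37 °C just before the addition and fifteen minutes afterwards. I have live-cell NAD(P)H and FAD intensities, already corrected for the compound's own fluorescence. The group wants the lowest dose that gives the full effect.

A rushed answer would name the top dose just because its shift is marginally largest, when I need the start of the plateau. I also have to be sure which direction means inhibition.

That direction becomes doubtful when cells have lived with a defect. B cells with impaired mitochondrial DNA replication can go through activation with NAD(P)H still near resting levels, so their FAD/(NAD(P)H+FAD) exceeds that of controls despite weaker respiration. Experience differs among labs, and with such mutants I would check for myself using resting cells, set glucose conditions and the NAD(P)H response to oligomycin.

These tubes all came from one normal culture, though, and met the drug for only fifteen minutes, after activation. There is no chronic defect here. Blocking electron transport should make NADH accumulate and lower the ratio, so the ordinary reading applies.

I'll calculate the ratio from the medians, subtract each tube's baseline, and plot the change against dose with vehicle as the reference. I'll show both channels too, and recommend the lowest dose at which the decline levels off.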